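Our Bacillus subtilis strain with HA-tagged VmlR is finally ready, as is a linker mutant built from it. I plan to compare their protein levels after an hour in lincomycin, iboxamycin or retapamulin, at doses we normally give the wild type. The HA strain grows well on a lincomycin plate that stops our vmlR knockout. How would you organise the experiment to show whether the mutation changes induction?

A tag can leave one minimum inhibitory concentration (MIC) unchanged while lowering a related drug's eightfold, so your lincomycin plate cannot settle the doses. Measure wild-type, HA and knockout MICs together for each of your three antibiotics.

Keep the HA strain if it comfortably exceeds the knockout on all three, even where it trails the wild type. If it doesn't, change the tag. Then choose subinhibitory exposures from its own MICs, as your customary doses could arrest it. Judge the linker mutant against the HA strain so that only the mutation differs.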